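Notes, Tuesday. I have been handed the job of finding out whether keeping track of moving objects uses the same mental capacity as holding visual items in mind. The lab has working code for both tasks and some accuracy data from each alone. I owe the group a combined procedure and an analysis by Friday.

My first instinct is to drop tracking into the memory delay. But then memory has to survive all of tracking, and observers may give the motion priority. I could get a memory deficit beside intact tracking and wrongly call tracking independent. Neither calibration nor taking the tracking answer first would rule that out.

So I need one shared timeline. I'll show memory items and target rings together for about 1.2 seconds, run several seconds of motion during retention, and display both probes together. Only afterwards will I pick one question at random. Observers must then maintain both, and no earlier answer can disturb the one I score.

I'll calibrate everyone to 70%, use the same displays for baselines, and collect about 250 responses per task and load. Each cost is logit(single accuracy) minus logit(dual accuracy).

The evidence for this design comes from few observers, so I'll check each person's direction and look for ceiling effects. Even if both tasks suffer, I can't say whether they compete at encoding or in storage.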